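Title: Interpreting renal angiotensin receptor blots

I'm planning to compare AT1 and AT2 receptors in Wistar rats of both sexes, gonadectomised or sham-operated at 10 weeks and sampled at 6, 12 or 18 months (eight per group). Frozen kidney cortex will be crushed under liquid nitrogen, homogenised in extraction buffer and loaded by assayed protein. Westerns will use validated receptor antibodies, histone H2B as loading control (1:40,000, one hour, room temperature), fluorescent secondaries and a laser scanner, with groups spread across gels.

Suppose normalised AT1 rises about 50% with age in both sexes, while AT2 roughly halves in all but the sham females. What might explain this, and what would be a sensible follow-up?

Both receptors are divided by H2B, so an age-related change in nuclear content could shift their normalised values. However, it would move both in the same direction. It cannot make AT1 rise while AT2 falls in the same samples, and it cancels from their ratio. That ratio rises roughly threefold in males and ovariectomised females, against about 1.5-fold in sham females if their AT2 is steady. With validated antibodies and groups spread across gels, a biological reading is reasonable.

AT1 rises regardless of sex or surgery, suggesting an ageing effect largely independent of the gonads. AT2 is preserved only where ovaries remain, and castration makes little difference, pointing to ovarian support rather than suppression by testosterone. Oestradiol is the leading candidate, and ageing rats can continue to secrete it after regular cycles stop. The shift towards AT1 would be expected to favour vasoconstriction, sodium retention and fibrosis, although abundance alone does not establish function.

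The likely explanation is that ageing shifts the cortex towards AT1, while ovarian hormones limit the shift by maintaining AT2. Follow up by comparing ovariectomised rats given physiological oestradiol or vehicle with age-matched shams, measuring receptor protein and mRNA, blood pressure and albuminuria. If oestradiol is responsible, replacement should preserve AT2 while AT1 still rises.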